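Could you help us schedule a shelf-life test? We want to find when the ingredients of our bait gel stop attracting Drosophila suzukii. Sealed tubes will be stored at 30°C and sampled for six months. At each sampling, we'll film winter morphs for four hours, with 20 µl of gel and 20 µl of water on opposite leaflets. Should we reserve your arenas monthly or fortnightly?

The interval matters only if your measurement can register the loss. At present you are comparing a complete formulation with something that has neither its ingredients nor its bulk. Material that has lost its special activity can still act simply by being there, which makes the activity seem to survive. Beetle larvae lacking a digestive enzyme, for instance, get some benefit from a replacement even after it has been boiled, probably because they use it as food.

An expired bait would be your boiled enzyme, since it would still make a moist bump on a leaf. These flies visit plain agar much more often than water, and spend longer on it. Your gel could keep winning after its ingredients had failed, and you would print too long a shelf life on either schedule.

Please book a fly-free session first, to find an agar concentration that matches your droplets in size and stays raised for four hours. Try 1–2%, without sugar, dye or preservative. Next, test fresh bait directly against 20 µl of that blank, to establish that there is an advantage to lose. If there is, monthly sessions are a reasonable start. Reserve arenas each time for both stored bait against agar and agar against water, analyse them separately, and follow the bait-to-agar ratio and its confidence interval over time.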